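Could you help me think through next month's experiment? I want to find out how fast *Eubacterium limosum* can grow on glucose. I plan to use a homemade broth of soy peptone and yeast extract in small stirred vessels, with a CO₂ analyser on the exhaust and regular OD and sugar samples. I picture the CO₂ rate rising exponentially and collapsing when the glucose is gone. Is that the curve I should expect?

You may get it, and a sharp fall coinciding with glucose depletion would mean ordinary carbon exhaustion. Watch, though, for a rate that stays flat while glucose remains. *Clostridium ljungdahlii* does this in yeast extract, tryptone and fructose broth because it lacks iron, even though its batches repeat well and consume all their sugar. Neither that cause nor the dose that cures it can be assumed for your organism, so I would proceed as follows.

1. Run a pilot and plot glucose alongside CO₂ rate. Look for a sustained plateau, disregarding any brief early dip.
2. If there is one, use a single actively growing preculture to start duplicate vessels with and without 20 µM iron(II), added as 8 mg/L ammonium iron(II) sulfate hexahydrate. Do this before blaming acid.
3. Record CO₂, OD, pH and glucose to completion.
4. Take faster completion or higher OD as pointing to iron shortage, and verify it with iron(II) chloride. If nothing changes, investigate buffering, product inhibition and other nutrients.

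Base your growth figures on a medium in which the rate keeps climbing until the glucose runs out.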